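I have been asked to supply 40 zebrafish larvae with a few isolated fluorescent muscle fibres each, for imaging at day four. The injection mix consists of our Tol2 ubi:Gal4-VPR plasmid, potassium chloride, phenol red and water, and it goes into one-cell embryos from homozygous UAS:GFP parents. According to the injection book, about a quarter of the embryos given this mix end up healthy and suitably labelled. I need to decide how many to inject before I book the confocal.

The main thing is to divide the larvae I need by the fraction of injected embryos that end up both healthy and labelled. That gives 40 / 0.25 = 160. Adding a quarter as a margin for a poor clutch brings me to 200.

Is there any reason to distrust that arithmetic? The plasmid makes me pause, because Gal4-VPR is very toxic to zebrafish when its expression is broad and sustained. That happens when a ubiquitin-driven construct goes in with Tol2 transposase and integrates in many cells. Nearly everything can be dead by day five, and the rare survivors probably express little driver. More injections would be no answer then, and I would move to QF-VPR or restrict the expression.

But this mix contains no transposase. The Tol2 arms cannot move the construct by themselves, so expression should be brief and sparse, and the plasmid appears harmless when used this way. Scattered cells are exactly what we want, and the injection book already shows a workable yield. I can keep the driver and the dose, and I have no need for a toxicity pilot.

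I will set up enough pairs the evening before to get three clutches, so that the session does not depend on one female. In the morning I will make the usual mix, calibrate the drop size and inject about 200 embryos at the one-cell stage. Some siblings from each clutch will stay uninjected as my routine check on egg quality.

I will clear out unfertilised and damaged eggs that afternoon and look over the dishes daily. On day three I will sort for normally shaped larvae with well-separated green fibres, which should give me about 50. On day four I will mount the best 40. I can book the confocal now.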